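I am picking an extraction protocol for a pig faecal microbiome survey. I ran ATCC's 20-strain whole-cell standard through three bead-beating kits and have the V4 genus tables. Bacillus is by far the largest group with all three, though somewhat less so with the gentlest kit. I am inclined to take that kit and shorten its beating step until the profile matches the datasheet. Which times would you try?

Leave the beating time alone for now. That product can return around 30% Bacillus where about 6% is expected, even with protocols that handle other material well. Weakening lysis to match the datasheet could cost you tough-walled organisms in the faeces.

Instead, put an independent whole-cell mock, such as Zymo's, through all three kits in duplicate beside the ATCC cells. Add blanks, split faeces from three or more pigs, and matching DNA standards to check the later steps.

Weight each organism's cell fraction by its 16S copy number and scale the results to 100%. Compare your genus shares with those targets.

If the kits recover the second mock within about threefold while all still inflate ATCC's Bacillus severely, disclose the ATCC result and rank without it. Use Bray-Curtis dissimilarity on the second mock, contamination and convenience, and check that pigs differ much more than kits. If both mocks fail everywhere, examine the common steps.

Little is known about variation between lots, so try another lot or Bacillus qPCR if you can.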